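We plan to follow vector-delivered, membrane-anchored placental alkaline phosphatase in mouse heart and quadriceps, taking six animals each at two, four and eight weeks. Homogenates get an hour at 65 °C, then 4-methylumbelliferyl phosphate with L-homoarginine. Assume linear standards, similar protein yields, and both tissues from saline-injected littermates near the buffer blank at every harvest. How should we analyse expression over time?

Your time course rests on a background that has been suppressed rather than removed. When enough of such an activity persists, it masquerades as signal. Mouse kidney is the example in this assay: its own phosphatase can remain high after heat and homoarginine, so renal readings are probably background unless vehicle kidneys and an independent readout show otherwise.

A remainder like that would also appear in animals given no vector. On your premise, matched saline tissues read near blank throughout, so the suppression is adequate in both organs you care about.

Go ahead and treat the signal as reporter. Convert slopes to enzyme amounts, normalise to protein and subtract the matching saline means as usual. Then compare harvests within each organ, using the mouse as the replicate and reporting differences with confidence intervals.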